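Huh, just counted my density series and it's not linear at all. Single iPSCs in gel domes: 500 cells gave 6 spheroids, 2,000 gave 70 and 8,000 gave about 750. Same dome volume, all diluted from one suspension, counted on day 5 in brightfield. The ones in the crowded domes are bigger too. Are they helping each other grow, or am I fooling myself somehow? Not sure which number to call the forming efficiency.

They probably are helping each other, but some of the effect could be aggregation. Your efficiencies are 1.2%, 3.5% and 9.4%, and that eightfold rise is too big for counting noise, even with only six spheroids at the bottom. Sparse iPSCs commonly do badly, and sharing secreted factors would explain both the higher yield and the larger size.

The main alternative is that the successful spheroids start from more than one cell. Pairs survive much better than singles, and close neighbours become more common with crowding, especially if cells sink before the gel sets. Doublets already in your suspension would be a constant fraction, so they can't explain the trend alone. Later fusion would make spheroids bigger but lower the count. You may also be missing small spheroids in the sparse domes, or losing cells to plastic during dilution, so recount with a fixed diameter cutoff through the full depth and check the actual starting numbers.

The most direct test is to take z-stacks just after embedding and follow the same positions daily. If verified, isolated singles succeed more often in crowded domes, the help is real. Alongside that, give 500-cell domes a 1:1 mix of fresh and filtered conditioned medium, or put them in a well with a separate crowded dome. Rescue points to soluble factors, although no rescue doesn't exclude short-range ones. If you have two differently labelled versions of the line, mixed-colour spheroids will reveal aggregation.

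There isn't one forming efficiency here, so report all three with their densities, for example "3.5% at 2,000 cells per dome on day 5", along with dome volume, medium and size cutoff. Reserve "clonal efficiency" for tracked single cells. For routine comparisons I'd fix the density at 2,000, which gives a countable number with limited merging, and run at least three domes per condition. If you need better growth at 500, try CloneR2 or CEPT. If you're in E8, which has no albumin, 10 µM Y-27632 alone may not protect sparse cells in gel, so try seeding with 1% serum albumin as well. That may not help in every lab or line, so compare domes with and without it.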